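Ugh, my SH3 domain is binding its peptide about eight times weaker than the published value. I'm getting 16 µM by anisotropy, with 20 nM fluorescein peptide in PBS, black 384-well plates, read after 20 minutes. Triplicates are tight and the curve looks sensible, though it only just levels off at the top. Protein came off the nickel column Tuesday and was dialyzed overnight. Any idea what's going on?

My best bet is a difference between your assay and the published one, especially salt or the peptide itself. Many SH3 domains rely on charge pairing with basic peptide residues, so PBS can weaken binding severalfold compared with a low-salt buffer. Missing flanking residues, fluorescein next to the motif or a warm reader can add to that. Check the paper's construct, peptide and temperature, then run their buffer beside yours.

Next is having less active protein than you think, since nickel eluate can contain contaminants and aggregates, and dye-based concentration assays are unreliable for small domains. Spin it hard, run a gel and measure A280 against the dialysis buffer using the calculated extinction coefficient. An A260/A280 much above 0.7 suggests nucleic acid. If anything looks off, clean it up by gel filtration.

The barely reached plateau also makes 16 µM approximate, though it probably doesn't explain eightfold. Run 16 twofold dilutions from about 300 µM, plus peptide-only wells, with 0.01% Tween 20 to limit sticking. Check total intensity too, because the fit needs correcting if binding changes the dye's brightness. Your 20 nM probe and 20 minute incubation are fine.

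If you have unlabeled peptide, add a competition series to the same plate, holding protein near 15 µM and titrating down from about 500 µM. Fit it with an exact competition model, since the protein will deplete the competitor. A value near 2 µM points to the label, which you can move to the other end or put on a spacer. If the published buffer restores binding instead, your number is simply right for PBS.

If it stays weak with clean protein under matched conditions, cleave the His tag and try ITC with roughly 100 µM protein and 1 mM peptide. That gives you a label-free affinity and, provided the peptide concentration is accurate, the active fraction.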